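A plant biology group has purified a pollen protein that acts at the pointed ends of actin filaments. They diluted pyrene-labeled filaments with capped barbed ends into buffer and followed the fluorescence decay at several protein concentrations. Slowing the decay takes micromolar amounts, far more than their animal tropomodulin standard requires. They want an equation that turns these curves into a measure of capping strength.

Begin with one end. At capper concentration c, in excess over ends, simple binding gives an occupancy of c/(K + c). If occupancy removes a fraction A of that end's activity, the rate relative to a capper-free control is

r = 1 − A·c/(K + c).

Nothing in this derivation makes K the same for growth and shrinkage. Dilution reports only binding that retains subunits on shrinking ends. A protein might obstruct arrivals without preventing departures, or prefer growing ends. The mechanism is unsettled, but growth can be blocked at roughly a hundredth of the concentration needed to slow loss.

The group therefore needs a second K. Incubate seeds (0.8 µM F-actin, 8 nM capping protein) with pollen protein, titrating from low nanomolar upward until the midpoint is bracketed. Add 2 µM actin monomers (8% pyrene-labeled) in polymerization buffer and fit the normalized initial slopes. Repeat with tropomodulin.

Report the growth K as an apparent dissociation constant and the dilution K as a half-maximal inhibitory concentration. Evidence for the gap comes from one protein family in vitro, so neither value predicts the other.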